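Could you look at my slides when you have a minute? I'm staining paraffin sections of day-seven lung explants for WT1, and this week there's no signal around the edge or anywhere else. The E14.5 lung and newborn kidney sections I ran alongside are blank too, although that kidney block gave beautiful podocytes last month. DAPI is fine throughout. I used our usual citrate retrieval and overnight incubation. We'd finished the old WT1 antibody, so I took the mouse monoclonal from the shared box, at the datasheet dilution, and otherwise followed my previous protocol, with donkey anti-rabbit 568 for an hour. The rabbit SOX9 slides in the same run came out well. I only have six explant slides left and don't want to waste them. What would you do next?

Your secondary doesn't match the new primary. Donkey anti-rabbit won't detect a mouse monoclonal, which explains why even the WT1 controls are blank while rabbit SOX9 worked. Hold back the six explant slides for now.

1. Check the host and isotype on the tube, and find a matching secondary, most likely donkey anti-mouse IgG 568.
2. Rescue one of this week's blank kidney slides, as the primary is probably still bound. Soak off the coverslip in PBS, wash, reblock and apply anti-mouse at about 1:500 for an hour. Don't repeat the retrieval, which could strip the primary.
3. Run a kidney section without primary alongside. Anti-mouse also binds endogenous IgG in mouse tissue, especially in vessels, so look for crisp podocyte nuclei that are absent from this control. If background is troublesome, use a mouse-on-mouse block before the primary on fresh sections.
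4. If the podocytes light up, rescue this week's E14.5 lung and explant slides the same way. You may not need any new ones.
5. If they stay blank, stain fresh kidney sections from scratch, comparing citrate with Tris-EDTA at pH 9 and trying two or three primary dilutions. Should that fail, reorder your old antibody.

Use a remaining explant slide only once the E14.5 lung shows a clear rim of nuclei. Even then, WT1 may not outline healthy lungs after a week in culture, so if untreated explants lack a rim, don't spend the rest chasing one or take it as proof that the mesothelium is gone.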